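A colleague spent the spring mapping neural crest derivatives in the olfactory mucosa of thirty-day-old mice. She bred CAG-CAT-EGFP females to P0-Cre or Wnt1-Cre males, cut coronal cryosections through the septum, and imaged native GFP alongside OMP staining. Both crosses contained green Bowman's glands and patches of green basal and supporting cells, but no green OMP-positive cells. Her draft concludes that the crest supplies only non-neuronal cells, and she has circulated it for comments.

Green cells arise through a chain of events: Cre excises a stop cassette, descendants keep expressing the transgene, and the microscope detects the protein. A break anywhere produces a dark cell. Her crosses depend on the same transgene, so their agreement cannot exclude such a break. CAG-CAT-EGFP can miss receptor neurons with either driver, whereas P0-Cre with ROSA26-lacZ labels a subset. Her green basal cells are themselves a warning, because basal cells normally produce neurons.

The essential revision is to cross P0-Cre to ROSA26-lacZ and score neurons there, keeping the GFP animals for comparison. She should also cross both reporters to an early ubiquitous Cre and determine, at thirty days, the fraction of OMP-positive cells carrying label. If it falls far short of 100%, that reporter cannot support her negative. She also needs evidence of recombination when her drivers act. Any late or inducible driver would require a stage-matched Cre control and a ROSA26 comparison.

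Next, she should use antibodies for both reporters, taking thresholds from Cre-negative littermates processed identically. Anti-β-galactosidase with tyramide amplification can be combined with OMP staining. Because patches lie far apart, she should cover the turbinates and septum from front to back, then tabulate each mouse, cell type and reporter separately.

If the reporters differ, she should sort GFP-negative neurons and test their DNA by PCR. Finding the recombined allele would place the fault in expression or detection. Finding only the intact allele would leave Cre exposure unresolved.

Before calling any labelled neurons crest-derived, she should put Wnt1-Cre on the validated reporter, look for local Cre expression, and ideally add Cre-independent tracing. P0-Cre cannot settle the origin of ensheathing cells, since they express P0 themselves.

Other groups' findings are mixed, and neuronal CAG silencing remains only a possible explanation. These controls will show what holds in her animals. Until then, the draft should leave neuronal ancestry open.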